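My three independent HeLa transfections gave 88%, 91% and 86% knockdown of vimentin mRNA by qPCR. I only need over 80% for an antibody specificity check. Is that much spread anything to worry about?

No, that is tight agreement, and all three clear your threshold. You have 9 to 14% of the mRNA remaining, a spread of about 0.6 cycles, which is normal for independent transfections.

Go ahead with the antibody check. Vimentin protein is abundant and fairly stable, so harvest at about 72 hours, or 96 if it lags behind the mRNA. For a western, run 100%, 50%, 25% and 10% loads of non-targeting control lysate beside the knockdown and keep the exposure unsaturated. A specific band at about 55 kDa should drop clearly. For staining, use identical imaging settings and expect a few bright cells that escaped transfection.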